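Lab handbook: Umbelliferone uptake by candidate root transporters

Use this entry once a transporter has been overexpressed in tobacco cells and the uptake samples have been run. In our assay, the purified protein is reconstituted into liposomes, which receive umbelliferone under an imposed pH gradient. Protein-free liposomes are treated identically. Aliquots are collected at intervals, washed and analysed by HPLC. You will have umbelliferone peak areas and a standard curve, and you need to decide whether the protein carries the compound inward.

A hasty reading would credit all trapped umbelliferone to the transporter, although some enters passively. In living cells it could also mistake export for import, because free compound can rise while a larger glycoside pool shrinks. These liposomes lack conjugating enzymes, so measuring umbelliferone alone is sound.

1. Convert peak areas to moles per amount of lipid, because vesicle recovery varies.
2. Subtract the protein-free values, since they represent diffusion and membrane binding.
3. Report an excess that grows over time as inward transport, because no hidden conjugates can offset it.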